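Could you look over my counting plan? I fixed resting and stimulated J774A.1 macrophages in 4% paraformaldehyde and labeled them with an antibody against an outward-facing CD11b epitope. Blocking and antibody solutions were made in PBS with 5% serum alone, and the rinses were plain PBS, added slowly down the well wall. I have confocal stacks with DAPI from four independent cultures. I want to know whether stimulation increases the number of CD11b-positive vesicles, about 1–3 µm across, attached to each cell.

Images like yours arise when vesicles bud from a macrophage, remain on its surface through fixation and bind antibody on their outer face. Nothing needs to cross a membrane.

Trouble comes when an internal target requires permeabilization, because routine detergent concentrations can detach or destroy large vesicles even after fixation. Your epitope faces outward and your solutions contained no detergent, so that source of loss is absent. Go ahead with the stacks you have.

1. Code the files so that the scorer cannot tell the groups apart.
2. Set one positivity threshold using a negative staining control.
3. Work through each stack, counting every attached, positive vesicle above 0.5 µm once.
4. Exclude bodies containing DAPI-stained nuclear fragments.
5. Calculate vesicles per cell and the fraction of cells bearing any, since cells do not all secrete at once.
6. Compare resting and stimulated values with the culture as the unit of replication.

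Report the difference with a confidence interval, and describe it as a change in cell-attached, CD11b-positive vesicles.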